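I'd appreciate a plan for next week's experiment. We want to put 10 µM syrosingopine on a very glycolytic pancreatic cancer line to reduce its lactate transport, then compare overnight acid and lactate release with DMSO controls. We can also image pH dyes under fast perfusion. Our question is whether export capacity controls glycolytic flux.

Expect output to change little. Partial transport inhibition largely spares it in such cultures, although labs' results vary and yours needs measuring. A small decline wouldn't prove export control either. Limited evidence from one line suggests that your dose acidifies cells and slightly lowers output, with no causal link established.

Track medium pH across several doses, convert the changes to acid output using buffering capacity, and cross-check with lactate.

Determine permeability on adding drug and again next day. After five minutes in 30 mM lactate, switch dye-loaded cells rapidly to lactate-free solution, keeping syrosingopine in both. Divide the initial acid efflux (rate of pH rise × intrinsic buffering capacity) by the product of cytoplasmic proton and lactate concentrations. The latter is 30 mM × 10^(intracellular pH − loading pH).

Measure intracellular pH at every dose. If it falls, raise it with low-chloride medium at constant external pH and see whether output responds. Check cell counts and tolerance of pH-matched L-lactate too.

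Claim export control only if flux declines proportionally with permeability while intracellular pH is constant.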